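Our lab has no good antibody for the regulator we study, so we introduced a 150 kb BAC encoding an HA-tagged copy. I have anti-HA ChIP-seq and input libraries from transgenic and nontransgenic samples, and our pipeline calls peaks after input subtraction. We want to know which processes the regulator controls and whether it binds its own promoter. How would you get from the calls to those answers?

Both answers depend on how you treat the region the BAC was cloned from. Its reads align there, and suspect calls can crowd all 150 kb despite your controls. The probable cause is dosage: with c times as much DNA, subtraction leaves c × (ChIP − input).

1. Get the clone's boundaries from its record, its end sequences or the plateau in transgenic input coverage.
2. Count the calls inside. Compare with equally long flanking windows and with total peaks × clone length / mappable genome size.
3. Withhold all of them by default, including any at the regulator's promoter. This step matters most.
4. Discover the motif using only outside peaks.
5. Return a withheld peak only with independent evidence, such as a strong match near a distinct summit. If random, equally sized windows in the interval often match too, a match means little.
6. Now assign genes and test enrichment, reporting the interval, exclusions and restorations.

Without such evidence, self-binding stays unresolved. Support for this precaution is limited, and it can lose real sites, so if the interval's peak density and motif frequency are ordinary, flagging may be enough.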